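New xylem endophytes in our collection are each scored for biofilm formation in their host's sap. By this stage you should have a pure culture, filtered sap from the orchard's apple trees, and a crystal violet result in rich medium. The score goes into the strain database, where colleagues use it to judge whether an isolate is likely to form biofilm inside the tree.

1. Never enter a negative from bare glass or plastic alone. Without a cellulose-rich wall, a capable strain may barely attach in sap, so test the surface before adding cells or time.
2. Cover glass with carboxymethyl cellulose–dopamine at 0, 5, 10 and 20 mg/mL, adding 20 µL of 1 M NaOH per mL. Leave overnight at 37°C and rinse three times. Dopamine anchors this imitation wall.
3. Check Calcofluor White fluorescence, because a failed coating could produce another false negative.
4. Incubate each surface with sap and rich medium cultures, initially OD600 0.1, for 24 hours at 28°C. Record growth, since starvation also reduces biofilm.
5. Pair every condition with a cell-free blank, because the coating itself may stain.
6. Drain, apply 1% crystal violet for 25 minutes, and wash three times. Measure the stained fraction of ten or more fields, since absorbance alone is unvalidated on this coating.
7. Repeat with independent cultures and score on the surface that best distinguishes them from blanks. Support for coating is limited, and some strains will not need it.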